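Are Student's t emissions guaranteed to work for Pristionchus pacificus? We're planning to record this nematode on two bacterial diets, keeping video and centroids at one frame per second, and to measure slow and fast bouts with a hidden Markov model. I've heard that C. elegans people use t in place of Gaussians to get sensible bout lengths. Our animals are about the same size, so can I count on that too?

No, it isn't guaranteed. The t procedure works for wild-type and mutant C. elegans on several foods, where bench experience says Gaussians give states lasting seconds. Neither finding is established in other species, so run a direct comparison.

Prepare one set of features: a reversal flag, and asinh-transformed speed, acceleration magnitude and radial acceleration. Fit one model with Gaussians and another with t at three degrees of freedom. The latter's continuous part is proportional to |C|^(−1/2)(1+q)^(−3), with q = (x−μ)ᵀC⁻¹(x−μ) for features x and state mean μ. In each, share the covariance C among states and hold the switching probability near Δt/τ. Start at τ = 86,400 s, which is a penalty setting and not an expected duration.

Then play the footage around the switches. If the animals really are doing something brief there, tune τ to the timescale you care about or add states. Failing that, fragmentation in both fits means you should check the tracker, then try binning frames or raising τ. When both give sustained bouts, Gaussians are enough. When only the Gaussians break up, or you can't check, go with t.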